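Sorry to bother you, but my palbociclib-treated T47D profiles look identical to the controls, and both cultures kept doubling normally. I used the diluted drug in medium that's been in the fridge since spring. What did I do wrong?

My best bet is that the old dilution no longer contains enough active drug. Palbociclib is poorly soluble at neutral pH, and medium turns more alkaline in storage, so over months in the fridge it can precipitate or stick to the tube. It's an easy thing to be caught by, and T47D cells normally respond well.

Make a new dilution on the day from a frozen stock or fresh powder. Check the datasheet for the solvent, since the salts dissolve in water much better than the free base, and solubility in DMSO is limited. Make sure the stock is completely clear, and keep single-use aliquots at -20 or -80 °C. Recheck the original calculation too, because a dilution slip is the next likeliest cause.

For the repeat, seed at about 30% confluence so the controls keep growing. The next day, add 100 nM, 500 nM or 1 µM drug, alongside a matched vehicle control. Include a well of the old medium if you'd like to confirm the cause. Harvest at 24 and 48 hours. At the higher doses, expect roughly 80 to 90% of cells in G1 and very little S phase.

If you can, add 10 µM EdU for the last hour. T47D cultures already have a large G1 peak, so loss of EdU labelling is easier to see than a shift in the profile. Judge growth by cell counts, since arrested cells keep enlarging and can make confluence misleading.

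If the fresh dilution also fails, try a new batch or a colleague's working stock, ideally with MCF7 cells alongside, and blot for total Rb and phospho-Rb (Ser807/811) at 24 hours. Active drug should sharply reduce the phospho signal. If MCF7 cells arrest and yours don't, thaw an early-passage T47D vial and have your current culture's identity checked.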